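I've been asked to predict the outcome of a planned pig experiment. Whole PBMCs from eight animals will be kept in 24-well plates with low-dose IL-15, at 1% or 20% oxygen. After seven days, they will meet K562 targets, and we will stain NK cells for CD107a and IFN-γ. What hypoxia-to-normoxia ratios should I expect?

Nothing is sampled between the start of treatment and the end of the week. Over such a gap, an effect can develop and then be obscured as the system turns over. I remember that blood markers of heart injury in dosed mice can peak and normalise before the animals look sick, probably because release subsides and the markers clear. Our harvest might be equally late. My ratio also has a living denominator, so it could climb without any hypoxic recovery. We might then report that pig NK cells are unaffected, or even stimulated.

Human PBMCs give ratios below 1 for both markers on day 3. On day 7, CD107a is near 1 and IFN-γ above it, though killing remains impaired. The likely explanation for the reversal is that normoxic cells lose cytokine output with successive divisions. I can only suspect that pigs behave alike, so I'll request a pilot on days 3 and 7, with division dye added before seeding and both arms reported. If division is responsible, comparing cells of the same generation should narrow the IFN-γ gap. We'll choose the flow harvest from that pilot and test late killing directly.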